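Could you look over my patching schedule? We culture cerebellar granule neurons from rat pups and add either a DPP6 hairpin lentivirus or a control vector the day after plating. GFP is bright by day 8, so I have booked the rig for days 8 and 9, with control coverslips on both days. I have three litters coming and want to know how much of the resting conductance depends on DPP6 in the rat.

A day 8 result could tell you that DPP6 contributes little when its effect has yet to develop. Mouse granule neurons are still changing electrically at 8–10 days in vitro. They settle at about two weeks, when knockdown changes conductance much more. Same-day controls correct for drift, but they cannot supply a missing effect.

In mouse I would book days 14–18 from plating. That timing rests on one laboratory's qualitative observation, and rat cultures may differ, so use your first litter to find the window.

1. Record control and knockdown cells at roughly days 10, 14 and 18.
2. Look for controls that fire strongly and repetitively without sodium channel blockers, and whose resting potential and input resistance have stopped trending. If they are still changing, extend the pilot.
3. Fix the window on that plateau, and plan feeding and spare coverslips to reach it.
4. Interleave both groups, measuring G = ΔI/ΔV with small steps near rest, along with capacitance, resting potential and threshold current.

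If you run short of cells, add litters and keep the window.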